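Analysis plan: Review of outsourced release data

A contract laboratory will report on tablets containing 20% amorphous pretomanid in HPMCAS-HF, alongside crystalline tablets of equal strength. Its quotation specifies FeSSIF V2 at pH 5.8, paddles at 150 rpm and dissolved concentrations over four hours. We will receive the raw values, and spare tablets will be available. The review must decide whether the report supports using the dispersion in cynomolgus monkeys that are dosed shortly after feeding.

Supersaturation under the quoted conditions will not be enough for approval. This dispersion performs well at pH 5.8 but reaches only about crystalline solubility at pH 5.0–5.5, and the fed monkey intestine is reported to span pH 5–6. The review will proceed as follows.

1. We will first request both products at pH 5.0 and 5.8 in FeSSIF V2. This is the most important amendment. Crystalline pretomanid releases equally across this interval and serves as the control.

2. We will specify 75 rpm and 37 °C, because 150 rpm can mask slow release from tablets that gel. Each vessel will hold 30 mg of drug in 150 mL, or about twice its solubility.

3. The laboratory will determine crystalline solubility, Cs, by stirring excess crystals in each medium for 48 hours at 37 °C and ultracentrifuging. We will convert every dissolved concentration, C, to S = C/Cs.

4. We will compare release rates and plateaus. A plateau near S = 1 will count as no solubility advantage.

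5. If only the dispersion declines at pH 5.0, as expected, we will order pH 5.5 and 6.0, together with X-ray diffraction or microscopy to look for crystals in the undissolved matrix. If it does not decline, we will order prolonged, gently stirred gastric exposure.

6. A decline will make fed/fasted dosing with matched dosage forms the next priority. Sampling will include times between 8 and 24 hours. We will plan for a much later peak, roughly 30% less dispersion exposure with food and wide variation among animals, whereas food raises crystalline exposure by about half. Any loss will be reported without assigning it to intestinal pH, whose role remains unproven.

Approval for dosing after meals will rest on those plasma results. Until they are available, animals receiving the dispersion will be dosed fasted.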